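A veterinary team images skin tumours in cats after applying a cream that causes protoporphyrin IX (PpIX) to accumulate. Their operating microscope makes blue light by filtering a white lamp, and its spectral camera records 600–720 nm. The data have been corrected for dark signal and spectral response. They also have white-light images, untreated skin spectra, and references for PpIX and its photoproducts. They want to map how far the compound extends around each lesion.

Begin with the light reaching one pixel. Fluorophores add, giving a·PpIX(λ) + Σcₖ·Pₖ(λ), where Pₖ are photoproduct spectra. Autofluorescence adds a falling curve. Lamp light that leaks through the filter and reflects off skin adds a rising curve, which survives both corrections because it is real light.

Approximate each curve by a line. Their sum is another line, whose slope depends on which dominates at that pixel. Hence:

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60.

Emission cannot be negative, so solve by least squares with a and cₖ nonnegative. Leave b₀ free and, above all, **allow b₁ either sign**. Forbidding a rise forces leakage into the residuals and amplitudes, widening uncertainties. Because PpIX peaks in the window's shorter half, weak signals probably come out low. That bias is inferred, so gauge it by adding known signals to blanks and refitting.

The line is only an approximation. Inspect residuals from PpIX-free phantoms, untreated skin and glints, adding curvature or a measured leakage spectrum only if structure persists.

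Next, propagate the noise. With design matrix A and residual variance s², the coefficient covariance is approximately s²(AᵀA)⁻¹. The 99.99% half-width h is about 3.9 times the square root of the diagonal entry for a, given many wavelength bands. Display opacity max(0, 1 − h/a), or zero when a is zero. Blood absorbs signal and shifts detection limits, so a fixed concentration cutoff cannot replace this.

Absorption and scattering also scale the amplitude. For concentration, divide by Rx·Rm^p, using calibrated white-light reflectances at 465–485 and 625–645 nm. Obtain p, limits on the correction factor, and the concentration scale from realistic phantoms. Distrust the correction below about 1% blood.

Finally, validate against a contact probe and dilutions with matched blanks, requiring contrast-to-noise above three. Supporting evidence is limited, and these maps do not establish histological margins.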